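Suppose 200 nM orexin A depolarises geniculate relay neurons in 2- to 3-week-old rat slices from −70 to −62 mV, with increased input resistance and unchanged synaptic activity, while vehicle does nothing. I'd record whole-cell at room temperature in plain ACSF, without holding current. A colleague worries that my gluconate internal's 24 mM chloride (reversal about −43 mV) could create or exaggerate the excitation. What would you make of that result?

In whole-cell recording the pipette sets internal chloride, so with reversal at −43 mV and the cell at −70 mV, there is about 27 mV of driving force for chloride to leave. Opening chloride channels would therefore depolarise your cells. For that to create the response, orexin would have to open such channels, either directly or by increasing GABA release.

But opening channels lowers input resistance, and yours rises. Extra GABA release should also appear as more depolarising synaptic events, and your synaptic activity is unchanged. A tonic GABA current might escape that count, but it would still lower resistance. What if orexin closed chloride channels? Resistance would rise, but the cell would lose an inward current and hyperpolarise. Neither direction fits.

Depolarisation with increased resistance points to closure of a conductance that reverses below rest, and here that means potassium. Taking potassium reversal as roughly −100 mV, shutting enough leak channels to raise resistance by about a quarter would give your 8 mV, which is quite reasonable for a relay cell.

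Could a steady background chloride conductance still exaggerate that? It could help set the resting potential, but that is already included in your −70 mV baseline, an ordinary value for these cells, and the vehicle runs share it. From that starting point, the size of the shift depends on how much potassium current is lost and on the resistance of the remaining membrane. An unchanged chloride conductance supplies no extra push, and its inward current actually shrinks as the cell moves towards −62 mV.

So I'd let the chloride worry go and keep your internal. I would read this as a real depolarisation of about 8 mV by orexin A, most likely through postsynaptic closure of resting potassium channels.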